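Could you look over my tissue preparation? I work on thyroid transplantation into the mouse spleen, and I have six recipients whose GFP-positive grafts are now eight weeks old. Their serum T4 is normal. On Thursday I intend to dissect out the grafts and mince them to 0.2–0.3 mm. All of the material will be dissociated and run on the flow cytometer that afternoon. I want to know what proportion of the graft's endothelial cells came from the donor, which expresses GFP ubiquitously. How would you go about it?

Mince the grafts finely, just as you intended, so that the enzymes reach the tissue evenly. Coarse pieces digest slowly and can leave the vessels you want on the strainer.

Cutting this small is a problem when thyroid fragments are about to be injected into a spleen and must survive there. Pieces near 0.2 mm tend to be lost, probably through damage to follicles and capillaries, while larger ones regain circulation in about two days. For that job, you would use pieces of about 0.7 mm and let them squeeze through a 20G needle. Experience differs between labs, so check sizes at equal mass before your next transplant series. Thursday's tissue is going into a cytometer, however, and none of its follicles needs to stay whole.

1. Dissect each graft under fluorescence and remove as much spleen as possible, since splenic vessels would inflate the host share. Keep each animal's sample separate.
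2. Cut the tissue to 0.2–0.3 mm in cold buffer with a sharp blade.
3. Digest at 37 °C with your usual collagenase and DNase mixture. Pipette gently at intervals and stop when few clumps remain.
4. Wash in cold buffer containing serum, strain the suspension, and lyse red cells if necessary.
5. Block Fc receptors, stain for CD31 and CD45, and include a viability dye.
6. Prepare thyroid from GFP-positive and GFP-negative mice in the same way. These controls set the GFP boundary and show whether donor endothelium is reliably labeled and CD31 survives digestion.
7. Gate on live, single, CD45-negative, CD31-positive cells. Divide the GFP-positive count by the total in that gate for each mouse.

Report the event counts beside the proportions, because small grafts yield few endothelial cells. If viability is poor in a practice run, shorten the digestion first.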